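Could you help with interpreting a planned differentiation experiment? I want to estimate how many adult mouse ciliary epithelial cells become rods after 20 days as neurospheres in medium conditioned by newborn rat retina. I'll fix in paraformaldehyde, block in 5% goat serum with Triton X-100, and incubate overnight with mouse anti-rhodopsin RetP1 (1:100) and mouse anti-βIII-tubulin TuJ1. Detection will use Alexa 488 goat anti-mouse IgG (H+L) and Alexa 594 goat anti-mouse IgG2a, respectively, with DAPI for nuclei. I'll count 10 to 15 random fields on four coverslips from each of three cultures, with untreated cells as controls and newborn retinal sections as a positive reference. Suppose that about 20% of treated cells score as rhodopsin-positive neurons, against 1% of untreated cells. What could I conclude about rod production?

Double staining relies on each secondary antibody recognizing only one primary. That usually works because the primaries come from different species, but both of yours are mouse antibodies. RetP1 is IgG1 and TuJ1 is IgG2a, so they can be separated, provided that both secondaries are subclass-specific. Your Alexa 594 reagent is, but the Alexa 488 anti-mouse IgG (H+L) recognizes both primaries. Goat serum will not prevent this binding.

Consequently, a TuJ1-positive cell will tend to appear both red and green even if it contains no rhodopsin. Because βIII-tubulin is abundant, this could account for your entire double-positive population. The untreated cells do not resolve it, since conditioned medium that merely increased βIII-tubulin expression could give the same rise from 1% to 20%. Omitting both primaries would also look reassuringly clean.

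The retinal reference could mislead you too. Newborn retina has relatively little rhodopsin, while its TuJ1-positive ganglion cells and axons would stain green with this combination. Even with correct detection, rhodopsin staining identifies a rod convincingly in retina partly because position and morphology support it. Cultured ciliary epithelial cells lack that context and can express individual neural markers without becoming functional neurons.

You could not estimate rod production from this result. The likeliest reading is that treatment increased βIII-tubulin-positive cells to about 20%, with the rhodopsin-positive fraction unknown and possibly zero. Replace the green secondary with cross-adsorbed anti-mouse IgG1, and test each primary alone with both secondaries. On treated cells, TuJ1 alone with your present secondaries should reveal the false green signal directly. Use older or adult retina to confirm photoreceptor-specific RetP1 staining, and support any remaining positives with Nrl or Nr2e3 staining and mouse-specific rhodopsin transcripts before calling them rod-like cells.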